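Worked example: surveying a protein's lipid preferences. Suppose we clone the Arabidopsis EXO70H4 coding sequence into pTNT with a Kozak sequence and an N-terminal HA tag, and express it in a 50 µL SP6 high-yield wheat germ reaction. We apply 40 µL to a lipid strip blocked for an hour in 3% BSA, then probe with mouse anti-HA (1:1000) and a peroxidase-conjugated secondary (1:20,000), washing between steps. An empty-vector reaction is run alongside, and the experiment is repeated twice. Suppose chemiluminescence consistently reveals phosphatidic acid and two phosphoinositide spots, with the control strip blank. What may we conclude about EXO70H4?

The HA tag is at the N terminus, so any prematurely terminated chains would be detected along with complete protein. To mislead us, these fragments would have to be reasonably abundant and bind lipids that intact EXO70H4 does not. Neither is especially likely. A plant protein of roughly 70 kDa is well within the capacity of wheat germ extract, where full-length product normally predominates. Moreover, the best-characterized lipid-binding surface of EXO70 proteins lies towards the C terminus, the part that truncated chains would lack. Some incomplete translation would therefore be more likely to weaken the signal than to create a reproducible, selective pattern.

The blank empty-vector strip shows that the extract and antibodies do not produce the spots themselves, and the repeats argue against chance blemishes.

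We may conclude that in vitro translated EXO70H4 binds phosphatidic acid and the two phosphoinositides in preference to the other lipids on the strip. This is a qualitative preference for particular anionic lipids, and it makes those three the candidates for contributing to its membrane recruitment in cells.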